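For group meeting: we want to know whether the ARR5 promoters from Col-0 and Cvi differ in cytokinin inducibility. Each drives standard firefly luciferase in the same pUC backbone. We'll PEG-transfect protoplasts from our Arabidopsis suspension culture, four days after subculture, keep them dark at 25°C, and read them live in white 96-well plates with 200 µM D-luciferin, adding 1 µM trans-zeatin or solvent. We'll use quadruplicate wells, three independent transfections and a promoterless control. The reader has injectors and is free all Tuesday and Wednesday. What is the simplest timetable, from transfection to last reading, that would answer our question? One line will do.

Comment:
We could rest the protoplasts overnight and induce on Wednesday, so the first question is whether that wait buys us anything. PEG delivers plasmid within minutes, and firefly luciferase needs no slow maturation, so light should be measurable within a few hours. ARR5 is a primary response gene, driven by a phosphorelay the cells already contain, and its transcription rises within tens of minutes. Expression and induction together therefore fit inside one day.

The baseline will still be climbing that soon after transfection, and the cells will be recovering from digestion. However, each promoter has solvent wells from the same transfection following the same course. Dividing zeatin by solvent at each time accounts for that drift and for differences in DNA uptake. Any hormone carried over from the culture medium will have been diluted by orders of magnitude through the washes, leaving little beside 1 µM zeatin.

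Could the substrate distort the curve? Adding luciferin to accumulated enzyme gives an initial burst that then settles, but including it from plating avoids that. A 100 µL well holds 20 nmol, vastly more than this little enzyme should consume in a day. Luciferase does persist long enough to blur a decline in transcription, although we are comparing the size of the rise, with the same reporter on both sides.

That leaves how long to watch. The response should be well developed two to four hours after injection, so six hours gives room for one allele to be slower. Repeated readings cost us no labour, and the injectors let the whole run proceed unattended. Three constructs, two treatments, four wells and three transfections make 72 wells, which fit on one plate.

We can be reasonably sure Wednesday is unnecessary. On Tuesday we transfect by 11:00, plate in luciferin and read every 15 minutes from noon, inject zeatin or solvent at 15:00, and take the last reading automatically at 21:00.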